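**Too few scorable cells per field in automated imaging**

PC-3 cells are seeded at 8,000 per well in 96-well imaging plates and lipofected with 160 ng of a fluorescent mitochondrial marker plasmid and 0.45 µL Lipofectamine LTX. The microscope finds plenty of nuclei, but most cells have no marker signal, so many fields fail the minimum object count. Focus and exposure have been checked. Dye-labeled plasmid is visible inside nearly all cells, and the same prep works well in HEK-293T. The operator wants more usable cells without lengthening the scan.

The telling detail is that cells contain plasmid yet stay dark. Adding DNA is therefore unlikely to help. Although 160 ng sounds small, it equals 1 µg per 50,000 cells, which can be about ten times the best dose for PC-3. The excess probably triggers innate DNA sensing that suppresses expression.

**Remedy**

1. Set up triplicate wells with 160, 80, 40, 16 and 8 ng, plus lipid-only wells. Expect the best result near 16 ng.
2. Dispense 0.45 µL LTX into every mix. Dilute the DNA before forming complexes, because diluting finished complexes also lowers the lipid.
3. Omit carrier DNA, which might restore the stimulus.
4. Image at 24 and 48 hours, scoring live cells, percent positive and marker intensity.
5. Adopt the smallest dose at which scorable cells plateau and mitochondria still segment cleanly.

**Limits**

These amounts are scaled from 24-well conditions and need confirming with your marker. Improved complex formation could also explain a gain. An interferon lambda ELISA on the spent medium will show whether the immune response tracks dose.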